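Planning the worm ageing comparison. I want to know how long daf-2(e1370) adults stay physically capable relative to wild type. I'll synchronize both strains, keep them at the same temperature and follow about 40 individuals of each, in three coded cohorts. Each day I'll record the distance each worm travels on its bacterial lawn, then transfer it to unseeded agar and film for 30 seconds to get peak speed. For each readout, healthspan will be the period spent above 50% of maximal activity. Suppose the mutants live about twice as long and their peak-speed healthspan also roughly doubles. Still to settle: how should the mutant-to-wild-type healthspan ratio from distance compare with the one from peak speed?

Your two readouts will agree only if distance on food tracks what a worm is able to do. Spontaneous movement became an ageing measure largely in wild-type animals, which explore enough when young that slowing down is a reasonable sign of physical decline. Using it across strains assumes that they are similarly inclined to move.

That assumption is poor for daf-2(e1370). Reduced insulin-like signalling changes food-related behaviour, and these adults tend to dwell on bacteria and explore little, with dauer-like quiescence becoming more pronounced at warmer temperatures. A mutant can therefore cover little ground on the lawn yet move briskly once transferred to bare agar. Handling and the absence of food stimulate both strains, so your short peak-speed recording comes much closer to measuring capacity.

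Could the 50% threshold cancel the difference? It would if each strain were scaled to its own maximum and the mutants moved less by a constant factor throughout life. But their inactivity tends to set in during early adulthood, so distance is likely to fall below half its early peak while they are still capable. A shared or wild-type maximum would penalize them further. The effect need not be extreme: if wild type crosses the threshold at, say, day 7, a mutant that settles down by day 8 gives a ratio near one, even if it retains its speed until day 14.

I would expect the distance ratio to be clearly smaller than the roughly twofold peak-speed ratio, plausibly near one or below, with the exact value depending on temperature and normalization. That would make the mutants appear to spend their extra life frail when much of the gap reflects behaviour on food. Use off-food peak speed for physical healthspan and report lawn distance as spontaneous activity. Distance from your existing unseeded films will help check this, since the mutant deficit should largely disappear there.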